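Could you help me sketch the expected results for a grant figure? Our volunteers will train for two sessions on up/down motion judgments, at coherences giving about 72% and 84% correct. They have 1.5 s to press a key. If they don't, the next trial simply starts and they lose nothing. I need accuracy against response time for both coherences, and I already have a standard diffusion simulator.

Simulating fixed bounds and discarding everything after 1.5 s would leave your curves flattening above chance, perhaps 20 percentage points too high. People who learn a window appear to require less evidence as it closes, even when missing it costs nothing.

Draw both curves peaking early and sliding gradually to about 50% at 1.5 s. The easier curve falls further, because the last answers at either coherence rest on almost no net evidence. Predict very few omissions, around 1% or less.

Labs disagree on how general this is, so pilot it. Count omissions per person and coherence, then fit single trials with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where RT is response time and b1 ≥ 0. Grid-search a to minimize squared error. Read off accuracy at 1.5 s with a group confidence interval, since your slowest bin will overstate it. You are looking for a steep fall, a near-chance endpoint and rare omissions together. If volunteers often time out, drop the 50% prediction.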